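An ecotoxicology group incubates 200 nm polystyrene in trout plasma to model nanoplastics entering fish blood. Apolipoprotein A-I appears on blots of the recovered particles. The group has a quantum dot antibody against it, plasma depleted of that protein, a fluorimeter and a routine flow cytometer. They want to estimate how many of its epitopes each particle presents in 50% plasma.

**1. How can this cytometer measure such small particles?**

It must illuminate many together, because diluting towards single particles buries their scatter in noise. Start near 10¹¹/mL and increase concentration until side scatter separates from the blank. Set thresholds with medium containing only probe. Since each event is a sum, keep particle concentration, flow and detector settings identical between samples.

**2. Which measurements give the count, and why is buffer insufficient?**

Prepare separate probe titrations in buffer and 50% depleted plasma. Agitate for one hour at 37 °C and read without washing. Subtract background and fit mean fluorescence to F = Fmax·cʰ/(Kʰ + cʰ), where c is probe concentration, K gives half saturation and h is the Hill slope. Compare the plateaus, Fmax.

Calibrate by reading washed, labelled particles on both instruments, with fluorimeter standards from the same quantum dot batch. At about one antibody per dot, dots per particle at saturation approximate accessible epitopes.

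Despite depletion, expect plasma to give around 5–20% of the buffer fluorescence and 5–10% of the calibrated count. Buffer alone could thus exaggerate presentation ten- to twentyfold. Confirm beforehand that a twentieth of the buffer signal stands above background. These ranges rest on few targets and may differ in trout, which makes the paired measurement essential.

**3. Would weak labelling mean that the protein had left the particles?**

It might still be there. Expose particles to the plasma, wash, and label in buffer. Recovery shows that the epitopes stayed, while failure calls for a gel to look for exchange or further adsorption. Next, label in buffer, wash, and read in plasma. Undiminished fluorescence rules out quenching and detection artefacts.

If both controls match buffer, plasma hinders binding. Measure residual free apolipoprotein A-I, since competition would look identical. Screening by loosely associated proteins then remains the likely, though inferred, explanation. The counts are semi-quantitative averages and do not establish uptake by fish cells.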